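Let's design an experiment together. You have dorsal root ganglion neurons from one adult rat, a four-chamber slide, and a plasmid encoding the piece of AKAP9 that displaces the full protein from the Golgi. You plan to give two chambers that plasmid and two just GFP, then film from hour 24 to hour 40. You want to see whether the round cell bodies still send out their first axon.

Now, what are you asking of those cells? You need them healthy at hour 40, and this fragment reduces their long-term viability. You could lose the movie, or watch a neuron dying and write down "failed to initiate."

So keep the fragment for quick jobs, like showing displacement at 24 hours. For the movie, reach first for CRISPR knockout. Put BFP-marked Cas9 targeting AKAP9 and membrane GFP into two chambers' worth of cells, and give the others a non-targeting guide with equal DNA. Stain sister coverslips for AKAP9 and GM130 at 48 hours and at 24–30 hours, because you can't assume depletion that early. Score blind, among living cells that started without axons, and keep a separate death count.

Have we cured the problem? That hasn't been shown. Perhaps the fragment piles up at the Golgi, though that idea is untested. Perhaps neurons need Golgi AKAP9 to stay well, and knockout just postpones the harm. So watch your marked cells until hour 64, repeat with a second guide, and claim a defect only if knockouts live as well as controls.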